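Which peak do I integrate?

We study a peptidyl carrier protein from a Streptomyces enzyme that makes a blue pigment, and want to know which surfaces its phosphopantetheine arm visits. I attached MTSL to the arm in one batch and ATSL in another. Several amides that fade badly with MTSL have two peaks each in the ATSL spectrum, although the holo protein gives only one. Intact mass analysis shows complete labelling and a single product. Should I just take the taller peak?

Use neither peak. Set that reference aside and make a new one by reducing your MTSL sample with ascorbate.

The small change from MTSL to ATSL can be enough to hold a flexible arm in two slowly exchanging states. Surface docking is the likely explanation, though it is unproven and the evidence is limited. Conformers weigh the same, which is why your mass looks fine. Each peak represents only part of the protein, so with similar populations, choosing one inflates the paramagnetic-to-diamagnetic ratio about twofold and makes contacts look too distant. Summing them still leaves you with a reference whose arm may behave differently. Reduced MTSL differs from the radical by a single hydrogen.

Keep your holo HSQC for comparison. If you need fresh sample, treat reductant-free protein with a tenfold excess of MTSL at 20 °C for 16 hours, clean it up by size exclusion and verify its mass. Finish every paramagnetic experiment first. For amide proton R₂, try delays of about 0, 8, 16 and 24 ms, then tune them to your decay.

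Next, pipette in a fivefold excess of ascorbic acid from a 200 mM stock and leave the sample at 25 °C for two hours. Do not substitute DTT or TCEP, as they cleave off the label. Check the pH, wait until the missing peaks have reappeared and levelled off, and rerun the experiments. The enhancement is Γ₂ = R₂(paramagnetic) − R₂(reduced).

Accept the new reference only if its peaks are single, and confirm that shifts from holo, Δδ = √(0.5ΔδH² + 0.1ΔδN²), are small. If you still suspect sticking, compare ¹⁵N relaxation of the arm's two amides with holo, labelling them by co-expression with a phosphopantetheinyl transferase.

When mapping surfaces, remember that bleaching shows only a transient visit within roughly 10 Å, and that even a free arm can broaden amides within about 12 Å of its serine.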